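Dear colleague,

Anyone studying splicing would naturally take four bands on a gel for four transcripts. But when long and short versions are amplified together, their strands can pair into looped hybrids that travel slowly. Two transcripts then give four bands, two of them assembled in the tube.

RNA chemists have a similar trouble. They digest transfer RNA into single units to count them, but some heavily modified units emerge partly in a heavier form, probably made during cleavage, and are undercounted. The mechanisms differ, yet each procedure adds to the variety it was supposed to report. That brings me to your project.

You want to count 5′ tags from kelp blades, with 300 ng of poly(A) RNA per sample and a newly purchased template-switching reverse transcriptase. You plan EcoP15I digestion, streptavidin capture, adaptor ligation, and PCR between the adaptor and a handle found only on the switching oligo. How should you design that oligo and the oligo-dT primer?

Look at what else shares the tube with your intended substrate, because a reaction can build convincing products from any suitable ingredient. Your extra bands would be tags made from the primer itself. A plausible, unproven route is that the enzyme copies it to its bare 5′ end and then adds the handle. As with the digested RNA, the wanted form would be underrepresented, costing you coverage of rare transcripts.

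The parallels cannot supply the remedy, which rests on slender experience with these libraries: put 5′ biotin-TEG on both oligos, even though biotinylating only the switching oligo seems tidier. Keep it on both primers during the three or so cycles that make double-stranded cDNA. Captured poly(A) ends should drop out at the final PCR, since they lack the handle. With your new enzyme the benefit needs checking, so split one RNA sample between modified and plain oligo-dT, and compare the fractions of raw reads containing primer sequence in either orientation.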